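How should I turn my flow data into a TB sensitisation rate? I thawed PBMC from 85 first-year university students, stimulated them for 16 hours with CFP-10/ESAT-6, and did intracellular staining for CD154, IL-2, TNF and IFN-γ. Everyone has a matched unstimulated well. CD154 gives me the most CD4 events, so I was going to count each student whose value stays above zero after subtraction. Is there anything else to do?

Base your calls on CD4 cells making any of the three cytokines. Overnight CD154 can greatly overcount sensitisation, because noise and non-specific activation survive subtraction.

Compare each student's two wells using positive and total counts, with MIMOSA or a one-sided Fisher's exact test plus Benjamini–Hochberg correction. Require both a false discovery rate of 0.01 or less and at least three times background. List CD154-only signals as unconfirmed.

The evidence on CD154 is thin and labs disagree, so check which readout separates local donors with positive and negative interferon-gamma release assays.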